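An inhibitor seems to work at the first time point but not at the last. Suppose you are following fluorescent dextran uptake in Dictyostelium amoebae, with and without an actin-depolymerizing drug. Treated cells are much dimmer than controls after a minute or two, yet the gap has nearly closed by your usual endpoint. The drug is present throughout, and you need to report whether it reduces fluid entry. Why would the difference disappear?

Cells contain whatever tracer has entered minus whatever has left, so a late reading can look normal even when entry is reduced. This pattern is known in rapidly recycling Drosophila S2R+ cells treated with Latrunculin A. There the drug inhibits exit as well as entry, and retained dextran offsets the entry defect. Even there, slowed exit may not explain all the catch-up, because with total drug exposure fixed, longer pulses begin after less pretreatment.

In your amoebae, slowed exit is a possible cause that needs testing. Their recycling may run on a different timescale, and the early and late readings alone cannot identify the reason.

1. Check the probe. Acid quenching of FITC can resemble loss of tracer, so use a pH-insensitive dextran. Alternatively, neutralize endosomes after fixation, for which 30 mM ammonium chloride is workable.
2. Repeat the comparison with a pulse of about 1 minute beside your usual one. Give drug and vehicle samples identical pretreatment, and record any difference in pretreatment between the two pulse lengths.
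3. Subtract the signal of cells given dextran on ice, and calculate treated divided by control at each time. The comparison of these two ratios is the most important check.
4. If the early deficit still fades, measure exit directly. Load untreated cells with dextran, taking 2 hours as a starting point. Wash, split them into probe-free medium with drug or vehicle, and fix samples after increasing times.
5. Plot the remaining signal as a fraction of the signal at the start of the chase. Slower loss in drug shows inhibited efflux, although long-loaded dextran may leave at a different rate from newly internalized fluid.

If the repeated ratios match, keep your usual pulse. If the early deficit holds and then fades, report reduced entry from the short pulse, and name slowed efflux as a contributor only if the chase shows it.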